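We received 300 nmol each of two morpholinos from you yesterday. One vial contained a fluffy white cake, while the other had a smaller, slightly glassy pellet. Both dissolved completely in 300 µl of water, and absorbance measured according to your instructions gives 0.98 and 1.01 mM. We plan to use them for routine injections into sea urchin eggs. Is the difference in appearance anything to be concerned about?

No, the difference in appearance is nothing to worry about. Freeze-dried morpholinos can form either a fluffy cake or a compact, glassy pellet, depending on how the solution froze and dried. Both of yours dissolved completely, and your readings match the expected 1 mM, so you can go ahead with your injections.

Keep the stocks tightly sealed at room temperature, since chilling or repeated freezing can bring some morpholinos out of solution. Protect them from evaporation, and from light if they carry a fluorescent tag. If a stock later turns cloudy or seems less active, heat it at 65°C for 10 minutes, vortex, and recheck the absorbance.

Before loading needles, spin the injection solution for a few minutes at full speed and draw from the top to reduce clogging.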